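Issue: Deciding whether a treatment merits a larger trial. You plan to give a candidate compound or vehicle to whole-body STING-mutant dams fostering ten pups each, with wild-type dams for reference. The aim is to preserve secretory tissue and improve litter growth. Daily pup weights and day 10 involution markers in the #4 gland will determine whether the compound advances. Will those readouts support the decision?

The tissue readout will not. Even untreated mutants have normal markers in #4, whereas their thoracic #3 glands are involuted, so a useless compound could look protective and a useful one unnecessary. Collect both positions from every dam and compare groups within each. Protection means that #3 keeps its alveoli and pSTAT5, with less pSTAT3 and cleaved caspase-3 than in vehicle-treated mutants. My bet is that losing #3 helps stunt the pups, though it could run the other way, so keep weighing them. Advance the compound only if both #3 and litter growth improve.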